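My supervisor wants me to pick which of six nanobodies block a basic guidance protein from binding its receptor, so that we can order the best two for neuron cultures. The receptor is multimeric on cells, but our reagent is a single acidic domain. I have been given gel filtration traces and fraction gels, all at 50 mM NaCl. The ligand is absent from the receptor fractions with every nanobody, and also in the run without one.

I cannot call anything a blocker yet, because the control contains no complex to block. If opposite charges hold this pair together, a lone domain may need nearly salt-free conditions to keep its ligand through a column, however well the receptor works on neurons. Even 10 mM NaCl could undo it.

First I'll dialyze everything, nanobodies included, into 20 mM HEPES, pH 7.2, with 5 mM NaCl, and run in that buffer. A nanobody added from saline could look like an inhibitor purely through its salt.

Next I'll establish the control, using a twofold excess of the smaller partner, five minutes on ice and a precipitation check. I'll score ligand in the receptor fractions against separate runs of each protein. Displaced ligand may stay on the resin, so I won't expect a free peak or add salt to get one. High-salt washes and thorough re-equilibration can go between samples.

The 5 mM figure has slim backing, so a short salt series will show my margin. Before ordering, I'll verify binding and competition by thermophoresis in running buffer containing 0.05% Tween 20, since low salt invites spurious interactions. Only the cultures can show whether blocking carries over to medium.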